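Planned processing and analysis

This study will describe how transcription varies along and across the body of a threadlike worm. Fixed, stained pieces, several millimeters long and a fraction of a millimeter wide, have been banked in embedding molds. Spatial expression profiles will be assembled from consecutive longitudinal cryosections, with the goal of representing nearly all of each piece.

Specimens may have frozen sloping or curved, which squaring the block cannot remedy. Each will consequently be re-embedded on an OCT base already sectioned flat on the cryostat chuck. Preserving that base's orientation, we will lay the cold, cleaned piece in continuous contact with it, cover it with chilled OCT, and refreeze immediately. A series will count as level when both ends appear within a few sections. The benefit is not firmly quantified, so expendable pieces prepared both ways will first be checked for section completeness and RNA integrity.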